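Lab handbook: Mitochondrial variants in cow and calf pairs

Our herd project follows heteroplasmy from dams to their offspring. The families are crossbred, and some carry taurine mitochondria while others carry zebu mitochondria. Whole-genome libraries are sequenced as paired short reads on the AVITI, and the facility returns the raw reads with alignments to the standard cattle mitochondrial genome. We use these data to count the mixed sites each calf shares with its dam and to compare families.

Always score a family against a reference from its own maternal lineage. The standard sequence is taurine, so expect inflated counts in zebu-line families. An artifact present in both dam and calf can look inherited.

1. Place all animals on a coding-region tree using the facility's alignments. Keep those with many mixed sites, since early exclusion could fall mainly on one lineage.
2. Select one complete sequence near the taurine root and one near the zebu root. Reject gaps, nonsense variants, numerous private mutations and clustered reversions, because these suggest a faulty or unrepresentative sequence.
3. Remap every animal's raw reads to each sequence separately. This is the essential step, because depth and strict calling filters do not compensate for a distant reference.
4. Hold settings constant so that only the reference varies. Use properly paired primary alignments without duplicates, mapping quality over 30, base quality of 20 or more, depth of five or more and a minor allele fraction of 0.15 or more.
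5. Count mixed and missing coding sites, and compare references within each lineage by a paired rank test. Use one animal per maternal family, since relatives are not independent. Worse results in both mismatched directions indicate reference bias.
6. Carry only matched alignments forward, and redo the family and lineage comparisons. Otherwise, distance from the reference remains confounded with ancestry.
7. Exclude animals whose mixed or missing count lies more than 1.5 interquartile ranges above the upper quartile. Pool lineages with similar distributions and otherwise set separate limits, so neither is penalized. Report results with and without exclusions, because this filter acts on our outcome.
8. Interpret cautiously. Losing a lineage difference suggests an artifact without establishing equality, and shared calls may still be nuclear copies or contamination. The evidence is narrow and comes from mitochondrial-only references, so repeat step 5 whenever the pipeline changes.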